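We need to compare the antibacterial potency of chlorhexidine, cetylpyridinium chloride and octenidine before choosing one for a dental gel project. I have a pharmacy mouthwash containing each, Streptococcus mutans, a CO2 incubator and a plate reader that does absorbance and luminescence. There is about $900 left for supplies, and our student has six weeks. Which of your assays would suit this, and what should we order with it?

I'd use broth microdilution for MIC and MBC, followed by a short-exposure kill test. Order the three pure actives and base your choice on those, because the mouthwashes differ in strength and their other ingredients can suppress killing as well as add to it. Benzoate, a common preservative, can weaken cetylpyridinium chloride (CPC), probably by leaving less of it free, so a rinse could make you reject a good active. I don't sell assays, but both need only standard supplies.

Buy chlorhexidine digluconate solution, CPC, octenidine dihydrochloride, BHI broth and agar, sterile clear 96-well plates and Dey-Engley neutralizing broth. Small packs should fit within $900, but check octenidine's price and delivery time first.

For MICs, run twofold dilutions from 64 to 0.06 µg/mL in BHI, with a final 5 × 10^5 CFU/mL in 200 µL. Include growth controls, sterile wells and compound-only blanks, since precipitate can resemble growth. Read OD600 after 20 to 24 hours at 37°C in 5% CO2, then plate the clear wells to find the MBC, the lowest concentration killing 99.9%. Use duplicate wells on three separate days, and treat twofold differences as ties. Make stocks in water, as chlorhexidine can precipitate in saline or phosphate buffer.

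The MICs may be close, so the kill test could decide it. Expose about 10^7 CFU/mL to each active at 0.005% and 0.05% for one and five minutes, dilute tenfold into neutralizer, then plate dilutions and count at 48 hours. First confirm that a small inoculum survives in each neutralized mixture, because carryover exaggerates killing.

Allow two weeks for delivery and practice with the mouthwashes, one for MICs, two for kill tests and one for trying the best two in your gel base. Hydroxyethylcellulose is a good starting point, since anionic thickeners such as carbomer can inactivate all three. Benzoate's effect may differ with the organism, so if you plan to use it in a CPC gel, run the kill test with and without it at the same pH, using an exposure that leaves countable survivors.

If plaque activity matters most, run the kill test on 24-hour biofilms grown with 1% sucrose instead. A luminescent ATP assay such as BacTiter-Glo is useful for screening many formulations, but for three compounds, colony counts are cheaper and measure killing more reliably.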